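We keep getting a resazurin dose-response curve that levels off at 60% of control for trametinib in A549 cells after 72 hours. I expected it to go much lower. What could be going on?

That plateau is probably real, since trametinib mainly slows A549 growth and the surviving cells keep reducing resazurin. I'd consider these in order:

1. Growth is only partly inhibited. Read a sister plate at dosing and calculate growth rate inhibition (GR) values. Complete arrest over three doublings would give roughly 12%.
2. Controls are confluent or exhausting the dye, compressing your range. Seed 1,000 to 2,000 cells per 96-well and read after 1 to 2 hours.
3. ERK signalling persists. Blot phospho-ERK after 2 and 48 hours at 100 nM. No early suppression calls for fresh stock, while later recovery suggests feedback.

The quickest check is counting stained nuclei in the same wells. If counts fall well below 60%, trust them over the dye. If they agree in subconfluent wells, report the plateau, or try a 10 to 14 day colony assay.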